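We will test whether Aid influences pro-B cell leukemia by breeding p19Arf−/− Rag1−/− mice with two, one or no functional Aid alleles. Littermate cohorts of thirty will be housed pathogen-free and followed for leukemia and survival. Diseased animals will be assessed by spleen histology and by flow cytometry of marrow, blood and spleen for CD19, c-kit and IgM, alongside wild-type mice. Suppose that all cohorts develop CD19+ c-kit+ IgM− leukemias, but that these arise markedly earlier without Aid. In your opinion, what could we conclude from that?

Rag1 loss blocks V(D)J recombination and arrests B cells at the pro-B stage, while p19Arf loss weakens their defense against transformation. The CD19+ c-kit+ IgM− phenotype fits leukemia arising from that compartment. Littermates in shared housing limit background and environmental differences, and thirty per cohort should readily resolve a marked shift in onset.

We could conclude that Aid restrains pro-B leukemia in this background and is not required for it to develop. Because none of these mice make antibodies, the protection is independent of antibody diversification. The heterozygotes will indicate whether one allele suffices. As the deletion is germline, showing that Aid acts within the pro-B cells themselves would take transplantation or conditional deletion.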